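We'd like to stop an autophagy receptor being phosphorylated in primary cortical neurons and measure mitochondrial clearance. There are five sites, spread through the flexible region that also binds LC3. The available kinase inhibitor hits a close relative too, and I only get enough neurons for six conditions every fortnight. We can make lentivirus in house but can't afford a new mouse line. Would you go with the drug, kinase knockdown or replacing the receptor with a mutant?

I'd replace the receptor with a mutant, because only that tests phosphorylation of the receptor itself. Kinase knockdown also affects other substrates, and the drug adds a second kinase. The catch is that five substitutions around the LC3-binding region could weaken binding regardless of phosphorylation.

Check that in a cell line before spending neurons. Map the sites against the whole LC3-binding segment and leave its hydrophobic residues alone. LC3 also contacts residues flanking the four-residue core, so an alanine there may weaken binding by itself. Phosphates there can also strengthen binding directly, so those sites still need testing. Make one mutant covering only the sites outside the segment, and change those inside singly and together. Compare these with wild type and five-alanine protein in an LC3 pulldown using phosphatase-treated or bacterially made material. A useful mutant binds like wild type when unphosphorylated, with only wild type improving after phosphorylation. If basal binding drops even partly, restore the residues responsible and limit your claim to the sites you changed. Confirm loss of phosphorylation on a Phos-tag gel.

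Use one lentivirus carrying the shRNA and a resistant receptor under the synapsin promoter. Transduce at about 4 days in vitro and assay at 12 to 14, aiming for at least 80% knockdown and near-endogenous replacement. Make one large batch of each virus and freeze single-use aliquots so that preparations are comparable.

My six conditions would be control shRNA, knockdown alone, wild type rescue, mutant rescue, and each rescue with inhibitor. If the drug reduces clearance with wild type but has no further effect on the mutant, that supports it acting through these sites. Use the first preparation to confirm that knockdown reduces clearance at all, since other receptors can compensate, then run three or four independent preparations.

Measure clearance with mt-Keima, imaging the same wells live before and after damage so that baselines cost no extra conditions. Start with a mild stress, such as 10 to 50 nM antimycin A in antioxidant-free medium, and follow it over 2 to 24 hours. Score blind and treat each preparation as one replicate.

If replacement levels prove uncontrollable, fall back on kinase knockdown with wild type and kinase-dead rescue, accepting a narrower claim about the kinase. The drug alone is best kept for asking when the activity is needed.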